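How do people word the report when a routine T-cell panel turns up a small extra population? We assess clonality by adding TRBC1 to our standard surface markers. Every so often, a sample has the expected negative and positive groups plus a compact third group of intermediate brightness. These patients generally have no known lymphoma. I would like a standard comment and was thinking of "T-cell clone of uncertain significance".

**Best answer:** Many people read a compact cluster as a clone, but TRBC1 alone frequently gives false dim populations in people without T-cell malignancy. Your proposed label requires demonstrated restriction. Write instead: "A TRBC1-dim subset represents X% of lymphocytes. It may be artefactual, and clonality is indeterminate." Then stain TRBC1 and TRBC2 in one tube and gate at least 200 suspect αβ cells using other antigens. Divide TRBC2-positive by TRBC1-positive events. A result under 0.18 or over 5.7 indicates restriction. If you lack TRBC2, use Vβ analysis or TCR gene rearrangement testing when clinically warranted.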